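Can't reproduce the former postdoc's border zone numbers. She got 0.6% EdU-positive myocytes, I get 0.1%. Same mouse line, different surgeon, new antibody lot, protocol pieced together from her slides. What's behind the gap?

My best bets are that you're scoring differently or giving EdU on different days. Scoring can differ in what counts as a myocyte or in where the border zone ends. Interstitial nuclei overlying myocytes easily inflate the count, while a wider border dilutes it with quiet muscle. Either could account for much of a sixfold gap, and your 0.1% may be the more accurate number.

The quickest test is to count her original images or slides blind, using your rules. If you get about 0.1%, it's scoring. Settle on a fixed border, say 500 µm from scar, and identify myocytes with PCM1 plus WGA in confocal stacks. If you get her 0.6%, work through these in order:

- The EdU timing or exposure may differ. After permanent ligation in adults, myocyte DNA synthesis can stay low for the first week and peak around days 12 to 15, so labeling earlier than she did could explain the whole gap. Presentation slides also often omit repeat injections or a minipump, and cumulative labeling can give several times more than a pulse. Recover the dose, schedule, harvest day and mouse age from animal records, then match them. The peak may differ in your line, so if records are missing, compare an early window with days 12 to 15 in a few mice. Sparse labeling in your scars would point to low exposure or weak click chemistry, so also try fresh ascorbate additive.
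- The infarcts may differ. Compare scar size and transmurality by trichrome or Sirius red at matched levels. If yours are smaller or patchy, agree on ligature position with the surgeon and confirm injury by early echo.
- The antibody lot may be changing which cells you identify. This is less likely, since click detection of EdU doesn't depend on it. Stain spare sections of hers alongside yours, with both lots if possible, and compare myocyte nuclei per area.

Email her before using more mice, and ask for the exact EdU days, the counting spreadsheet and one annotated image. The raw counts will show whether her denominator was cells or nuclei, and whether the gap is just six events versus one, which could be chance.

If none of her material survives, establish your own baseline with at least 10,000 myocyte nuclei per heart where feasible, and compare treatments only with concurrent controls.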